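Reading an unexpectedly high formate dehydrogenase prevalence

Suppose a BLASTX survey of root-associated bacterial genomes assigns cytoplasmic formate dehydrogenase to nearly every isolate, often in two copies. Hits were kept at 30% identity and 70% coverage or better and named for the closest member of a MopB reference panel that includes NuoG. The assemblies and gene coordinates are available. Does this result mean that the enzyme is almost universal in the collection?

The labels alone cannot show that. Apparent NuoG subunits of complex I, lacking the metal ligand, can pass as this enzyme even when the panel contains NuoG. The evidence is limited and gives no dependable error rate.

To diagnose your result, translate all the hits, including the strongest, and align them with references. Put aside any that are incomplete from the N-terminal iron-sulfur cluster to the ligand. Tally cysteine and selenocysteine at the ligand position, treating an in-frame UGA as possible selenocysteine. This check is cheap, although its benefit has not been quantified.

If nearly all have the ligand, remove the exceptions and report the remainder.

If many lack it, examine the genes around a few dozen of those hits. Where you find formate dehydrogenase partners or selenocysteine machinery, recheck translation and alignment before discarding anything, since the enzyme may be real. Where you find nuo genes, exclude the hits and try a more diverse set of NuoG references, which might reduce the mislabeling. Recount before calling the enzyme widespread.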